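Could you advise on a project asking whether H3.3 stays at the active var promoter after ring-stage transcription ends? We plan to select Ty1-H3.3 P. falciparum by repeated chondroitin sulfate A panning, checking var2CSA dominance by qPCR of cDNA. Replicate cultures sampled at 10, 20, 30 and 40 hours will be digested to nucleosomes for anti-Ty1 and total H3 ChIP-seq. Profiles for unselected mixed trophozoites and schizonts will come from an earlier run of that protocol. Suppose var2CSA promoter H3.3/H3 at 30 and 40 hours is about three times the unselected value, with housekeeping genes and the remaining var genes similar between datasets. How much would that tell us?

Dividing Ty1 signal by total H3 estimates how H3.3-rich the nucleosomes at a site are, correcting for nucleosome loss and much of the local digestion bias. Because var expression is mutually exclusive, panning gives you a population with var2CSA active, whereas it should be silent in most unselected parasites.

Your reference comes from an earlier run, so could batch explain the difference? Changes in antibody efficiency or digestion would affect many loci, particularly the other var promoters, with their similar AT content and silent chromatin. Those match between datasets, as do the housekeeping genes. A batch effect is very unlikely to produce a threefold rise at just the gene you selected.

The result would therefore be good evidence that the active var promoter remains enriched for H3.3 at 30 and 40 hours, after ring-stage transcription has subsided. Your 10 and 20 hour samples will show whether that enrichment holds steady, falls or builds. This fits a role in keeping the gene poised for the next cycle, although showing that H3.3 causes that memory would require perturbing it.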